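An immunologist would naturally assume that equal attractant inside and outside a collagen droplet gives cells no direction to follow. Yet they can still creep outward, possibly because collagen binds some attractant and leaves a shallow gradient. Deducting that movement makes migration up a real gradient seem weaker.

Toxicologists add repair inhibitors to all their cultures, controls included, to turn hidden DNA lesions into measurable breaks. In differentiated airway tissue, for unknown reasons, the standard dose raises damage by itself, leaving less room to detect a test chemical.

Each baseline has already moved some way toward the result being sought, so the remaining gap understates the effect.

Exercise.

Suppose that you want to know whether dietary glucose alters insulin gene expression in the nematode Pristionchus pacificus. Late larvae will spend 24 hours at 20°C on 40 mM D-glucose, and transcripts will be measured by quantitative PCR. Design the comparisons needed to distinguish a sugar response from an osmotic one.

Solution. L-glucose seems as neutral as the uniform droplet, being physically matched and not metabolized. But it retains glucose's reactivity, and could shift the baseline as the inhibitors do. In C. elegans it does: at 40 mM, both glucoses reduce a neuronal insulin reporter that sorbitol leaves unchanged. If Pristionchus behaves similarly, which needs testing, a real sugar response would be mislabeled osmotic.

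The toxicologist can lower the inhibitor dose, but an osmotic control must stay equimolar. Instead, begin with four parallel conditions: water, and 40 mM each of D-glucose, L-glucose and sorbitol. Assuming that effects add, sorbitol minus water estimates the osmotic part, L-glucose minus sorbitol the nonosmotic part common to both glucoses, and D-glucose minus L-glucose the part needing metabolism or stereospecific recognition. Call matching glucose effects osmotic only if sorbitol matches too.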